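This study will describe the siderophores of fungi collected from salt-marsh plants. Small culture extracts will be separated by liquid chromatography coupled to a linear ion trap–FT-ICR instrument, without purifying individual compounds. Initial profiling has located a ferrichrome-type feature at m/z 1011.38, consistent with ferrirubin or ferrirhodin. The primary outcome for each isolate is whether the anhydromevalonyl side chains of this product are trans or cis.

Side-chain geometry governs the fragmentation of the iron-free ligands but leaves little mark on that of the ferric complexes. Spectra of the 1011.38 feature will therefore not be used for classification.

Aqueous aliquots will receive excess 8-hydroxyquinoline for 30 minutes at 60 °C, five chloroform extractions and C18 cleanup, with recovery checked on one extract first. Acquisition will target the protonated ligand at m/z 958.47, excluding metal adducts. Each chromatographic peak will be fragmented in the trap at 30, 35 and 40% normalized collision energy and read at a resolving power near 100,000.

A peak will be scored trans when internal hydroxyornithine loss (130.074 Da, all acyl groups retained) is prominent and supported by m/z 716.35. It will be scored cis when one to three losses of 112.052 Da dominate a sparse spectrum. A loss of 130.063 Da represents acyl plus water and will not count toward trans.

Because these criteria have limited validation and none for mixed-geometry molecules, intermediate spectra will remain unassigned pending standards. All calls will be labeled as MS/MS assignments.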